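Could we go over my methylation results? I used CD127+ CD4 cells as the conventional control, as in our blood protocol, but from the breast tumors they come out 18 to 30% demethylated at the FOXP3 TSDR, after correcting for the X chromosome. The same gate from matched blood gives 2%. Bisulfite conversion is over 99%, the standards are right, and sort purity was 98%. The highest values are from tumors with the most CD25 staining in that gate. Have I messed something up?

Probably not. Your controls argue against an assay fault, and 2% sort impurity can't explain 18 to 30%. Most likely, your gate includes Treg-like cells. CD25+ CD127+ cells are mostly conventional in blood, but in breast tumors they can resemble activated Tregs, expressing FOXP3, CTLA-4 and CCR8 while retaining CD127. Their TSDR status is uncertain, but your CD25 trend fits, and activation alone generally leaves the TSDR methylated in conventional cells.

I'd check it in this order:

1. Reopen the sort files and plot CD25 against CD127. CD25 high cells hugging the boundary suggest CD127 dim Tregs or spillover spread, which a CD127 FMO on tumor will help assess. Clearly CD127+ cells can be Treg-like too, so raising that cutoff may not help. Purity only tells you that cells fell within your gate.
2. Stain spare digest for FOXP3 and Helios, adding CD39, CTLA-4 and CCR8 if possible. A Treg-like fraction within your CD127+ gate roughly matching your demethylation would support this explanation.
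3. On the next tumor, sort the CD127+ cells into CD25 negative and CD25 positive fractions, alongside your usual Tregs, and assay all three. I'd expect the demethylation to concentrate in the CD25 positive fraction.

From now on, use CD25 negative cells as the control, whatever their CD127 level, bearing in mind that this excludes some activated conventional cells. Keep CD25+ CD127+ cells as a separate population. If the control still reads high, fix and sort FOXP3 negative cells, after checking that your assay tolerates fixed DNA. Keep the existing results, but report them as a mixed population.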